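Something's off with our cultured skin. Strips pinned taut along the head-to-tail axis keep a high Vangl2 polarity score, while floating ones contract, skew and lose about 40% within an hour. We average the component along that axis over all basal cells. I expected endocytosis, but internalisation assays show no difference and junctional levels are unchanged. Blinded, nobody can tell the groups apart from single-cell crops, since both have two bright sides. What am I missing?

Most likely the cells are still polarised, but their axes no longer line up with your reference. Averaging one component mixes strength with direction, and skewing rotates cells while leaving two bright sides. Pinning can hold those sides in line, keeping the score high without recruiting more Vangl2. Polarity is axial, so the component scales with cos(2θ), and a rotation of about 27° alone costs 40%.

Using your existing images, calculate each cell's magnitude and angle, then compare mean magnitude, mean angle and angular spread, doubling the angles before averaging. There are three possibilities:

1. The axes have turned together. Magnitude and spread are preserved, but the mean angle shifts. Measure against tissue landmarks, or report the length of the mean polarity vector, which ignores overall rotation.
2. The axes have scattered through uneven contraction or curling. Magnitude holds but spread increases. Map the angles, looking for aligned patches that follow the local skew, and report magnitude and alignment separately.
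3. Cell shape is biasing the score. Magnitude changes with elongation. Try a shape-insensitive measure, such as the PCA method in QuantifyPolarity.

Evidence is mixed on whether tension only aligns polarity or also strengthens it, so check in your strips. Image the same marked region before and after release, and see whether its deformation predicts the new angles while each cell's magnitude holds. Re-pinning a floated strip to its original shape and fixing immediately also helps, since instant recovery argues for geometry. Only if a deficit survives these checks would I pursue junction remodelling or Vangl2 redistribution by live imaging.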